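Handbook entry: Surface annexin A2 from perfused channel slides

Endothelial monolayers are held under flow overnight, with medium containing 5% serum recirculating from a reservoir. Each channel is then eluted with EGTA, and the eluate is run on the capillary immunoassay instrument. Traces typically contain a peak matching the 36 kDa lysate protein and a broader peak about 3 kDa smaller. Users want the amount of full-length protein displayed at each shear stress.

The usual approach is to add a plasmin inhibitor and integrate the upper peak, but this undercounts. The smaller peak can arise chiefly from chymotrypsin-like activity, probably from serum, overlapping a plasmin product. Either enzyme keeps cutting when only the other is blocked.

1. Strip channels for 20 minutes at 4°C with 10 mM EGTA in calcium- and magnesium-free Hank's solution, to remove previously clipped protein.
2. **Load the reservoir with 30 µM chymostatin plus 0.66 µM α2-antiplasmin before restarting flow**, to cover both activities. Use fresh chymostatin, which decays in water.
3. Run uninhibited and single-inhibitor circuits, because a narrowed or displaced peak exposes the remaining protease.
4. Detect with a C-terminal antibody, which sees clipped forms too. Require only traces below the peak given by stripped-cell lysate.
5. Assay membranes from the reservoir (clear at 2,000×g for 5 minutes, pellet at 17,000×g for 30), because plasmin inhibition can increase their release.

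The basis is qualitative blotting of one cell line, so repeat step 3 for new cells or serum.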